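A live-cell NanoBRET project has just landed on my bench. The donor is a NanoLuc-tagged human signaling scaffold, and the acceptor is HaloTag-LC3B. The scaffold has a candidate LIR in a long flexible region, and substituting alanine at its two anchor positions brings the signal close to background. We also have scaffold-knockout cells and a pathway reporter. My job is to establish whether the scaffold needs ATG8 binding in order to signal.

The plate reader only tells me about the acceptor I supply. Two alanines can remove LC3B binding while leaving enough other ATG8 interactions for normal signaling. Above all, I need a second mutant and all six acceptors.

1. I will build a deletion of the core and its C-terminal flank to run beside the substitutions. Taking the aromatic residue as 0, I will start from −1 through +8 and adjust using conservation and a bound-peptide model, avoiding folded regions and targeting signals.

2. I will pair wild type and each mutant with HaloTag alone and with tagged LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2. A p62 donor will show whether each acceptor is functional.

3. I will test wild type with LC3B F52A/L53A. A weaker signal with this docking-site mutant would support a LIR-type contact.

4. I will divide acceptor emission by donor emission, subtract the no-ligand ratio, and compare signals above the HaloTag control at matched expression. Shortening a linker can change BRET geometry, so I will confirm losses by pull-down.

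5. I will accept a mutant only if it reproducibly loses most binding to every paralog that wild type recognizes, with unchanged abundance, distribution and turnover. Persistent binding means revisiting the boundaries or seeking another site.

6. Both mutants will go into the knockout cells for reporter and rescue measurements. Normal signaling from a partial binder cannot establish independence.

7. I will check that the deletion retains the scaffold's other partners, then deplete several paralogs one at a time. Removing a relevant one should affect wild type more than the deletion.

Support for such deletions rests on one protein, mostly under overexpression, and the role of flanking contacts is unproven. My own panel must decide. If the alanine mutant passes throughout, I will favor that smaller change.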